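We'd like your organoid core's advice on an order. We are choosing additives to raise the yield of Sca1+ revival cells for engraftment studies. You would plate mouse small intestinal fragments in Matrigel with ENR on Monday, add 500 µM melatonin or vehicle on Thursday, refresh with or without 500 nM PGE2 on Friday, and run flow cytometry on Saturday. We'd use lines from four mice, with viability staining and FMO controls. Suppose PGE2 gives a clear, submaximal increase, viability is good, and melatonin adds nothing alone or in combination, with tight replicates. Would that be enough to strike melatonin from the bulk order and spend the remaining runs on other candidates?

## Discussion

What would this negative result establish? Four lines with tight replicates make noise an unlikely explanation. Good viability argues against toxicity hiding a gain. The PGE2 response shows that Sca1 is inducible and detectable in your mice, and its submaximal size rules out a ceiling. Is the dose too low? That seems unlikely at 500 µM. I am assuming the Friday refresh includes melatonin.

Could melatonin still be useful and show nothing here? I look at the calendar. Breaking epithelium into fragments is itself an injury. It provokes a transient regenerative state, with YAP activity and fetal markers such as Sca1. As the fragments close and bud in ENR, that state fades. By Thursday, your cultures have had three days to recover.

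Why would that matter? An additive can create revival cells, or it can preserve those that injury has already created. PGE2 can drive the programme in established organoids through EP4 signalling. Its success therefore does not show that the culture remains responsive to something that only prolongs the injury response. Melatonin affects redox and stress signalling, so that second role is plausible.

Doesn't the combination arm cover this? Only partly. It shows that melatonin does not amplify one day of PGE2 stimulation in recovered organoids. It says little about cells that have just been fragmented. For production, you would be free to treat from the start, so that untested window bears directly on the order.

I would trust the result for late addition, but I would not strike melatonin on it alone. I cannot say that early treatment will work, only that the schedule leaves a real chance of a false negative. Hold the bulk purchase and add arms with melatonin from Monday's plating, with and without Friday's PGE2. Compare absolute numbers of viable Sca1+ cells per well on Saturday. If those arms are also flat, drop it and move on.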